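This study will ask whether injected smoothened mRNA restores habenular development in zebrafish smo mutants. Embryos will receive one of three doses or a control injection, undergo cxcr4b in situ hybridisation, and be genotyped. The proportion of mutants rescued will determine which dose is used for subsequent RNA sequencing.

Rescue will be assessed at 36 hours post-fertilisation (hpf) from lateral habenular cxcr4b, excluding the pineal, against stage-matched siblings. Only embryos with eye staining will count. Samples from 28 hpf will be ineligible, because wild types then have at most a few recognisably habenular cells, while bilateral patches, presumed to be pineal, persist in smo b641 mutants and could be counted as rescue. Habenular brn3a at 48 hpf will provide confirmation. We will select the lowest dose that restores both markers, and postpone sequencing if none does.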